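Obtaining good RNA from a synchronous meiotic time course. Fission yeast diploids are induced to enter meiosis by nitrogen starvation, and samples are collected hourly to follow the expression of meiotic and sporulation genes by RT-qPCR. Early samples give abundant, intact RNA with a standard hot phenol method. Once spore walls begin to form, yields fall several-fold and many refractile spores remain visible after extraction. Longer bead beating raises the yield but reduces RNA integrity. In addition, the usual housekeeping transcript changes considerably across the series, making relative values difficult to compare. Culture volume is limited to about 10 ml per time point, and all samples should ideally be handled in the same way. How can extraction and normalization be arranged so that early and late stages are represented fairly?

I would break every sample mechanically while frozen, then normalize to an external spike and several validated references. Hot phenol opens spores poorly, so your late RNA overrepresents cells that failed to sporulate, which no normalization can repair. The damage from longer beating is probably due to heating.

Count the cells, pellet each 10 ml sample quickly and freeze it in liquid nitrogen. Grind in a cryogenic mill with precooled holders, starting with three to five 1 minute rounds at 25 to 30 Hz and recooling between rounds. Use small vessels rated for this, since a mortar loses too much material. Thaw the powder directly into acid phenol and SDS buffer, extract as usual and treat with DNase.

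Without a mill, beat with 0.5 mm zirconia beads in cold acid phenol, chloroform and buffer, so that RNases are denatured as cells open. Try 30 second bursts with 2 minutes on ice between them. Split a spare late culture and compare three, six and nine rounds, choosing the shortest treatment that breaks about 90% of spores by microscopy. Check that an early sample stays intact under that treatment, then use it throughout. Avoid enzymatic wall digestion, as expression can shift during incubation.

Add a fixed amount of foreign polyadenylated RNA per starting cell with the lysis buffer. Count each ascus as one cell, or use equal culture volumes once division has stopped. The spike corrects for recovery and reverse transcription, but cannot report unbroken spores, so keep the microscope check.

Choose six to eight candidate references that look flat in published meiotic time courses, test them with geNorm or NormFinder, and use the geometric mean of the best three. If all drift, rely on the spike. RNA content per cell really does fall during starvation, so some yield loss will remain. Finally, fix a little of each sample for DAPI staining, so you can align replicates by meiotic stage.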